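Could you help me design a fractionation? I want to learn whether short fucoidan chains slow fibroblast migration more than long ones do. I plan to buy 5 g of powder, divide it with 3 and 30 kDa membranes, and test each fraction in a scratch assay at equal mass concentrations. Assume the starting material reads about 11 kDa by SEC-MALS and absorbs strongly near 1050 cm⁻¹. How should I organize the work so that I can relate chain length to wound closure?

Your comparison needs fucoidan in the starting jar, and neither reading establishes that. One commercial product gives about that size and those bands with no detectable fucose, almost no sulfur and mannitol as its only detectable sugar. Work in this order.

1. Before using any membrane, take an ATR-FTIR spectrum of the dry powder. Set the lot aside if the sulfate band at 1210–1260 cm⁻¹ is missing.
2. If the band is there, continue, since glucose-rich products show it too. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for 2 hours, dry, redissolve, and profile the sugars by HPAEC-PAD with mannitol among the standards.
3. Obtain carbon and sulfur by combustion. Sulfates per sugar are about 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.
4. Require fucose as a major sugar and substantial sulfate. Fucose-rich kelp products have roughly 40% fucose among detected sugars and nearly one sulfate per sugar.

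If the lot passes, fractionate it, size each fraction by SEC-MALS and plot closure against size. If it fails, order another.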